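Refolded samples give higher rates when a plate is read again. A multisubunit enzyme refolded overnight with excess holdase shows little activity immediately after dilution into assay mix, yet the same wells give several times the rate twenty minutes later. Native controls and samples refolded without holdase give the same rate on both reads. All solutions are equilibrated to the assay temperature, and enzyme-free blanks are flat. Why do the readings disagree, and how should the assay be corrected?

The enzyme is most likely assembling in the wells. Excess holdase keeps subunits bound and inactive overnight, although they may already be nearly folded. Dilution then favours net release, but rebinding competes with assembly, so early rates undercount recovery. The stable controls and flat blanks argue against warming or reagent drift.

To confirm this, record a continuous trace for 30 to 60 minutes. It should show a lag that lengthens with more holdase and shortens with more enzyme at a fixed holdase ratio. If activation takes about as long as refolding from denaturant, subunits may also be folding in the wells.

The correction depends on what you want to measure. For total recoverable enzyme, record until the slope stops rising, fit each trace's steepest linear segment, and divide by the native control's slope, subtracting the blank from both. If substrate depletion or product buildup intervenes, report a lower bound. For enzyme already active after the overnight incubation, use the earliest rate, with a short, identical delay for every well. An injector, or starting a few wells at a time, prevents reading order from biasing the result. Treat native controls identically, including the holdase, and keep the final enzyme concentration constant because assembly depends on it.

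If substrate will not outlast the lag, dilute samples into assay buffer without substrates, wait 0, 10, 20, 40 and 60 minutes, and start the reaction. Use a wait at which activity has plateaued. If the lag persists, repeat with the cofactor or one substrate present, since ligands often help assembly.

Reporting both values and the lag is most informative, since the difference in rates estimates how much enzyme was held in a recoverable state. If reactivation is inconveniently slow, reduce the holdase excess.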